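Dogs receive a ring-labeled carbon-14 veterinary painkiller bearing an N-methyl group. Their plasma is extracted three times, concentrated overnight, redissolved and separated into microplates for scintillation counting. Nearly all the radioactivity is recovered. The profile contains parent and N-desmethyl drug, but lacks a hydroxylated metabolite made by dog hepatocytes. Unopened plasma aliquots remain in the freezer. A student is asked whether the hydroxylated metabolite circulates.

Question 1. Does high recovery make the missing peak conclusive?

No. Lengthy preparation can convert a hydroxylated metabolite into the expected N-desmethyl product without losing any label, whichever detector follows.

Question 2. What should the student do before deciding?

The student should thaw unopened aliquots, precipitate proteins once in the cold, skip evaporation and promptly run LC-MS beside the old extract. Retention time and fragmentation should confirm any peak at parent plus 15.995 Da.

Question 3. What if only the fresh preparation contains it?

It is circulating but unquantified, and the N-desmethyl radioactivity may represent both compounds.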